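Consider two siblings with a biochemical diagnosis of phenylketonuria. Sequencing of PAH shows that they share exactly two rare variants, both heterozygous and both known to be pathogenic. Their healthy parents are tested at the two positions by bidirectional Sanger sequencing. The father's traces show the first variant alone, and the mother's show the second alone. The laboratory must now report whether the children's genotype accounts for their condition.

Assign each variant to the parent who carries it, and report the pair as in trans. Each child has one pathogenic allele on each copy of PAH, which explains the diagnosis.

Parental results need further scrutiny when siblings share a variant called in neither parent, since software can overlook a carrier, particularly in repetitive sequence. The parental reads must then be examined before the pair is dismissed. Here both alleles are directly visible in the parents' traces, so standard segregation reasoning suffices. The recurrence risk is one in four per pregnancy.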